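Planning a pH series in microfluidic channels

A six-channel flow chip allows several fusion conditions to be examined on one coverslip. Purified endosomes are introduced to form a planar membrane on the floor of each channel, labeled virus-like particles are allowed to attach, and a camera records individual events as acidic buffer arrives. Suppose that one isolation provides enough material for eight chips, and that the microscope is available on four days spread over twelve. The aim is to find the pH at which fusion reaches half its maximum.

Most people would begin by dividing the isolation into eight tubes and freezing them at −80 °C. That habit can cost the whole series. Endosomes have to spread into a working bilayer, and after thawing they can form an irregular membrane that no longer supports fusion. The mechanism is unknown. Because particles still dock normally, the failure looks as though the acid never reached the channel.

Proceed as follows.

1. Before the isolation, agree with everyone involved that the endosomes will be held at 4 °C and never frozen. This step matters most, since later checks can only reveal the damage.
2. Fit all chips within two weeks, coating each on its day of use. Expect fusion permissiveness to fall by about a quarter over that period. Book further isolations for replication or overruns.
3. While the material is fresh, verify that the membrane is smooth and measure efficiency, E = fused particles / docked particles, at a pH known to trigger fusion well.
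4. Reserve a channel on every chip for that control, and repeat both checks. If particles attach there but hardly fuse, examine the membrane and ask whether the tube froze.
5. Plot E(test) / E(control) against pH, using the control from the same chip, and read off the half-maximal point. Dividing by the first day's control would depress the later points.
6. Calculate the docked particles needed as the desired number of fusion events divided by the current efficiency. Losing a quarter of the efficiency calls for a third more particles. Replace the preparation if losses grow much larger.

The expected decline rests on limited evidence from one pseudovirus system. It may not be linear and should never serve as a correction factor. If freezing is unavoidable, first compare a small frozen portion with unfrozen material from the same isolation for both smoothness and fusion.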